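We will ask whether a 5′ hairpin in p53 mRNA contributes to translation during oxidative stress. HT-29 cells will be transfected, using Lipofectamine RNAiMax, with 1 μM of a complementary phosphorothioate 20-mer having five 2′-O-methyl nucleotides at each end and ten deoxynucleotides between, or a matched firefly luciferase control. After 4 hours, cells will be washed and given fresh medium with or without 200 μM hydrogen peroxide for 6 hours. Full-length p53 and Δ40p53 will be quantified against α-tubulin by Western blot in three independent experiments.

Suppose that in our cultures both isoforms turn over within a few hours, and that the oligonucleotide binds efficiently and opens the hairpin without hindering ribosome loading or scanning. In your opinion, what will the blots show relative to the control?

The key detail is the run of ten deoxynucleotides between the 2′-O-methyl ends. This is a gapmer, the standard design for recruiting RNase H1 to cut a bound RNA. The modified ends improve affinity and stability, but they do not protect the RNA paired with the central gap, and the phosphorothioate backbone supports cleavage.

For this to be harmless, the oligonucleotide would have to bind poorly, or the experiment would have to end before message loss affected protein levels. Neither applies. Binding is efficient, 1 μM with a lipid carrier is a generous dose, and gapmers can deplete a transcript within hours. Cleavage near the 5′ end separates the coding region from its cap and exposes it to exonucleases. Since both proteins turn over within a few hours, the ten hours from transfection to harvest allow their levels to follow.

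I therefore expect both full-length p53 and Δ40p53 to be lower than in the luciferase control, with and without peroxide, and any stress-induced accumulation to reach a lower level. Internal initiation is unlikely to rescue Δ40p53, because its template is being degraded too, although the two bands need not fall equally.

That result would look like evidence that the hairpin supports translation, but it would occur even if the hairpin did nothing. Leaving ribosome loading and scanning unhindered does not help once the message is cut, and neither the luciferase oligonucleotide nor α-tubulin controls for sequence-specific knockdown.

The authors should use a uniformly 2′-O-methyl or 2′-O-methoxyethyl oligonucleotide, which does not recruit RNase H, with a control of the same chemistry. They should confirm by RT-qPCR, including an amplicon spanning the binding site, that p53 mRNA remains intact and unchanged in amount. Only then could a difference on the blots point to the hairpin's role in translation.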